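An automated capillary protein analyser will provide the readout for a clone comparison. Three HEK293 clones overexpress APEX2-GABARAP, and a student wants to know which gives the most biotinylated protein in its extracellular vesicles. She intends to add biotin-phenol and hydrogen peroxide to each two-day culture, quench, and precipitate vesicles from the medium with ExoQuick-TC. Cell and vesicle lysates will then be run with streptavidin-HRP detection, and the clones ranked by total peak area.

**1. What will her procedure label?**

It will label the cells. When these cultures are treated in their conditioned medium, the vesicles acquire no detectable biotinylation, even though the vesicle preparation contains the fusion. Large peaks from a cell lysate therefore say nothing about vesicle labelling. The failure occurs in the dish, so exchanging a blot for capillaries does not address it.

**2. Which change matters most, and why?**

She must pellet the vesicles before labelling them, which gives a signal visible with streptavidin. The dish reaction may fail because the vesicles are small and very dilute, or because serum, medium or cells use up the reagents or quench the radicals. Pelleting helps in either case, since it concentrates the vesicles and removes the cells and most of the medium.

**3. How should she prepare and compare the samples?**

She should grow each clone for 48 h with exosome-depleted serum and collect the medium before adding any labelling reagent. After clearing it at 300 × g for 10 min and 2,000 × g for 20 min, she concentrates it tenfold in a centrifugal concentrator at 2,500 × g and 12 °C. She then precipitates two equal portions according to the ExoQuick-TC instructions.

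Keeping the pellets intact, she starts with the usual live-cell conditions of 500 µM biotin-phenol for 30 min and 1 mM H2O2 for 1 min, omitting peroxide from one portion. She quenches both and lyses them in RIPA buffer. The cells are labelled separately.

Alongside streptavidin-HRP, she probes for the fusion, for Alix and CD81 as vesicle markers, and for calnexin to reveal cellular contamination. Since the polymer also collects non-vesicular material, her result describes the vesicle preparation as a whole. She should load equal amounts of protein and rank the clones by the peak area of each labelled pellet minus that of its no-peroxide partner.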